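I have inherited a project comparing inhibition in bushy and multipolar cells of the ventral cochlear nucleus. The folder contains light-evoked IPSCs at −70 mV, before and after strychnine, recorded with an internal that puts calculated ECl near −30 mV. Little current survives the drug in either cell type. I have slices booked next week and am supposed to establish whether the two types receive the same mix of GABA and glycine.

Above all, I need a current-voltage curve for each component in each cell. Even with dialysis, their reversals can differ by 10–15 mV and fall as much as 30 mV or so below ECl. If GABA reverses near my holding potential in just one cell type, I could underestimate it severalfold there and miss a real difference.

I'll evoke responses during shuffled steps from −105 to +15 mV, repeat in strychnine, and confirm full block with gabazine added. After subtracting the baseline, I'll average 4–20 ms from flash onset and correct the voltages for junction potential and uncompensated series resistance. A spline through the strychnine data gives me GABA, and subtracting it from the control spline gives me glycine. Their slopes at −60 mV go into g_GABA/(g_GABA + g_gly). Flash duration must stay fixed, since longer flashes favour GABA.

Labs disagree about this separation, so I'll inspect my own zero crossings. If they coincide, current ratios will do. Until then, I'll label the inherited numbers as current fractions at −70 mV.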